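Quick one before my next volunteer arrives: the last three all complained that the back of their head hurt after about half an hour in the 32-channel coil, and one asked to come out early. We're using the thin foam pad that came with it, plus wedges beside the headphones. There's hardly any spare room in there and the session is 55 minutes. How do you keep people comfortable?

Swap the stock pad for 1 to 2 cm of MR-safe memory foam, since thin pads flatten and leave all the weight on one spot. If that won't fit, use thin foam with a 5 cm hollow cut under the back of the skull. For the volunteer about to arrive, tuck a small rolled towel into the nape of the neck to spread the load, and put a bolster under the knees.

Have them undo any ponytail or bun, and smooth out creases and cables beneath the head. Keep the wedges just snug, because overpacking pins people onto the sore spot. Replacing the headphones with MR-compatible earphones frees up room, provided they give adequate hearing protection. Before starting, ask whether they feel any pressure point, as a slight one now will hurt in half an hour.

At about 20 to 25 minutes, before the ache sets in, give them a minute between runs to shift their head slightly. Then repeat the localiser and shim, plus the field map if you use one. Put your most important scans first.

If people still hurt, split the session with five minutes off the table. The roomier 20-channel coil, if you have one, suits large heads, but it costs cortical SNR and acceleration performance, so avoid switching mid-study.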